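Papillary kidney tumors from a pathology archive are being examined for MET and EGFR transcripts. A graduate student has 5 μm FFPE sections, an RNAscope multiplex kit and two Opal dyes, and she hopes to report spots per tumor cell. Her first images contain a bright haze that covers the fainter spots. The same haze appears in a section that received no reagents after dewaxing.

**1. How can she clear the haze and still count transcripts?**

She should photobleach once hybridization and AMP1 through AMP3 are complete, before the first HRP reagent. After a PBS rinse, the slides lie for 30 minutes over a white lightbox in fresh 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS. She then rinses thoroughly with sterile deionized water and wash buffer and develops both channels.

**2. Would bleaching during pretreatment be safer for the probes?**

It would spare the probes but expose their targets. Staining suffers, presumably because alkali breaks down RNA, so expressing cells could look negative. After amplification, the assembled trees tolerate the bath well enough to produce spots, and there is no enzyme or dye yet to harm.

**3. How does she know that no signal is lost?**

She does not, as the evidence is slim. She should first compare treated and untreated adjacent sections at matched exposure, looking for less haze, unchanged PPIB counts and blank dapB. Fewer PPIB spots call for a shorter bath at the same stage.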